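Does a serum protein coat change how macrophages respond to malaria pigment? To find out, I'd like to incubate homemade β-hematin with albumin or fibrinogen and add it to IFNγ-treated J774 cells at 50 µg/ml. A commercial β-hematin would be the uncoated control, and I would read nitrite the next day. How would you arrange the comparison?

Equal masses of different β-hematin preparations can give unequal responses. In one mouse macrophage line, and possibly others, nanocrystals from poorly controlled acidification beat parasite-sized synthetic crystals, so your two sources could mimic a coating effect.

Make one batch with slow, stirred acid addition, verify 0.8–1.0 µm crystals by scanning electron microscopy, and split it into coated and mock-coated portions. Natural pigment can be stronger than unsized acid-precipitated material, so don't presume yours overstates it. Replace the commercial control with the mock-coated portion, and add natural pigment at matching heme doses.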